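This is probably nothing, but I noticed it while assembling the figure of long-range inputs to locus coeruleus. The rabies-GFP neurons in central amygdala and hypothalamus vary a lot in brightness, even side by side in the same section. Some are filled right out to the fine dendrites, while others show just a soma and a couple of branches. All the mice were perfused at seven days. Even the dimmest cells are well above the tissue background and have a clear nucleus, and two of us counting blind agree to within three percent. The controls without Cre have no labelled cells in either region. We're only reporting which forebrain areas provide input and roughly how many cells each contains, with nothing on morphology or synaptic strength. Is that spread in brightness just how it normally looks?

Yes, that spread is normal for rabies-GFP at seven days, and nothing you describe suggests a problem.

The main reason is that the input neurons weren't all infected at once. The virus has to replicate in the starters, cross to presynaptic cells and travel back to their somata, and this continues over several days. Neighbouring cells can therefore have had quite different amounts of time to accumulate GFP, and the fine dendrites are the last part to become visible. Cells also differ in size and expression level, and those near a cut surface lose much of their dendritic tree to the next section.

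You already have the checks that matter for your claim. The dimmest cells are clearly identifiable, the blind counts agree closely, and the controls without Cre are empty in both regions. Keep counting every cell that meets your criteria, whether dim or bright.

For the figure, choose a representative field and use the same display settings across panels that readers will compare. If the dim cells disappear when the bright ones are properly displayed, inverted greyscale or an inset with its contrast adjustment noted in the legend will usually show both well.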